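When does one estimate misrepresent a group? Evolutionary biologists often fit a single value for how selection on a gene has changed across related species. One lineage under stronger selection can dictate the answer while another is losing constraint. Subgroups that behave differently vanish in a shared estimate, so they should be defined beforehand and examined apart.

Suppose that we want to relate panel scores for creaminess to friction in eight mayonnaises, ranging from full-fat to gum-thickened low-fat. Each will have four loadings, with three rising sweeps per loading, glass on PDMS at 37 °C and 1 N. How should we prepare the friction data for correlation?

Our natural subgroups are the sweep numbers, since each meets a more heavily worked sample, and a grand mean is our shared estimate. Low-fat products can nearly catch up with full-fat after one sweep. Pooling would shrink that early contrast and could hide a sensory relationship. No sweep is known to represent the mouth best, so all three must remain available.

1. Rest each loading for five minutes before every sweep.
2. Keep sweep 1 as the nearly intact product. Discarding it as running-in flatters thickened recipes.
3. At each speed, average only same-numbered sweeps across the four fresh loadings.
4. Plot all eight products together, in one panel per sweep.
5. Correlate creaminess with friction separately for each sweep and speed, and validate any promising combination on new products.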